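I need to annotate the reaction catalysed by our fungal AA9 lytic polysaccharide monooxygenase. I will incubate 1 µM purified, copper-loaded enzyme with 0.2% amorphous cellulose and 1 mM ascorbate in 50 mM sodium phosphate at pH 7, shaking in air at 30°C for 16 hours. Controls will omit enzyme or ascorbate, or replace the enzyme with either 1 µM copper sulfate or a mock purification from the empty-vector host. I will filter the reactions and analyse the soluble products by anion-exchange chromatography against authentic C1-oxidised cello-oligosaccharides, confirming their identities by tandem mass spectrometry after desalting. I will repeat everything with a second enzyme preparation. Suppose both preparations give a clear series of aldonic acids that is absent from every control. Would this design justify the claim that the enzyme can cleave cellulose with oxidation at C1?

Copper, ascorbate and air can generate reactive oxygen species that damage polysaccharides, so oxidised sugars alone would not establish enzyme activity. Here, though, the copper sulfate control supplies as much metal as the enzyme would release if every molecule lost its copper. It gives no aldonic acids, and indiscriminate radical attack would hardly yield a clean C1 series. The enzyme-free control also excludes products already present in the cellulose or formed during the analysis.

Could a contaminant do the work? A host cellulase might release oligosaccharides, but something would still have to oxidise their reducing ends. A dehydrogenase that did so should generally work without ascorbate, and host activities should appear in the mock purification. Peroxide generated by the enzyme is a poor oxidant of those ends at neutral pH. With both controls negative and two preparations agreeing, this explanation needs too many coincidences.

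The amounts are compatible with real catalysis. The cellulose provides about 12 mM glucose units, and there are a thousand ascorbate molecules per enzyme, with oxygen replenished by shaking. Ascorbate may run out, or the enzyme may become inactivated, well before sixteen hours. That would spoil a rate estimate, but products already formed would remain. Likewise, filtering discards oxidised ends still attached to the solid, which lowers the recovered yield without creating false products.

Identification rests on both authentic standards and fragmentation. That matters because a hydrated C4-oxidised product can have the same mass as an aldonic acid, and these two measurements together distinguish them. The experiment does not settle whether oxygen or peroxide formed in the mixture is the immediate co-substrate, nor does it exclude some C4 activity, but my claim depends on neither point.

Short soluble chains bearing C1 acids, arising from insoluble cellulose only when enzyme and reductant are both present, are what oxidative cleavage predicts. I would run the design unchanged and, given that result, state with high confidence that the enzyme can cleave amorphous cellulose with oxidation at C1.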